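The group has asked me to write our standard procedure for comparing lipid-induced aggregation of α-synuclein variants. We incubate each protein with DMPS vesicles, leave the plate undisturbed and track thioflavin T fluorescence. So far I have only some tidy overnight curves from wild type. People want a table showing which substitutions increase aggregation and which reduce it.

Duration is my biggest decision, and wild type is a poor guide to it. Slower variants can stall, sometimes repeatedly, through the first 200–300 h and then exceed its fluorescence by a factor of 50 or more. An overnight table would list them as impaired.

I'll specify a 600 h program, readings every 20 minutes and a compulsory first 400 h. That calls for nonbinding plates, foil seals and 0.01% sodium azide. The gain stays fixed, with the wild-type plateau beneath 1% of the ceiling.

After 400 h, we may stop if everything has risen and each well's 12 h medians over the last 100 h span under 5% of its total rise. That rule is unvalidated, so I'll check it against a full-length run. Unfinished wells get more time or an explicit label.

Constant fluorescence doesn't establish constant structure. We'll take circular dichroism at zero, 200, 400 and 600 h, with electron microscopy from 200 h onward.

The table will give each transition's midpoint and height, with late rises confirmed in independent preparations.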